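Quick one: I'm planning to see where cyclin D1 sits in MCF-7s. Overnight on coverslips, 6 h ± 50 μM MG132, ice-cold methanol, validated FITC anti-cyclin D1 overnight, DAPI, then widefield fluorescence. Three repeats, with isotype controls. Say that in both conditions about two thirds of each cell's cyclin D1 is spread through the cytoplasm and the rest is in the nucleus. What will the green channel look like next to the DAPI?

Reading brightness as a share of total protein works for compartments of similar area and thickness, or for uniform specimens such as a solution in a cuvette. An adherent MCF-7 cell has neither property. Its nucleus occupies the thickest part, its cytoplasm thins over a wider area, and widefield imaging collects light from the whole depth.

As a rough estimate, the nucleus covers a quarter to a third of the cell's footprint. Putting one third of the protein there already makes it 1 to 1.5 times as bright per pixel as the surrounding cytoplasm. If about a sixth of the cytoplasmic pool lies above and below the nucleus, the ratio rises to roughly 1.6 to 2.4. For the cytoplasm to look brighter on average, the nucleus would have to cover nearly half the footprint or more, which is plausible mainly in tightly packed cells.

Methanol fixation adds a second assumption. It suits anchored structures such as the cytoskeleton, whereas some soluble protein can be lost as membranes dissolve and coverslips are washed. The loss of cyclin D1 cannot be predicted closely, but it would probably weaken the diffuse signal further. Geometry is sufficient to mislead without it.

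The likeliest image is therefore green nuclei coinciding with DAPI, surrounded by a dimmer but real cytoplasmic glow that fades towards the edges. Many cells will look mainly nuclear even though most of their cyclin D1 is cytoplasmic. Intensity will vary with cell cycle stage, and MG132 will probably brighten the signal without much changing the pattern. Recovering the true split requires background-subtracted, integrated intensity in each compartment, ideally from confocal stacks with a whole-cell outline stain, and a formaldehyde-fixed comparison to check for extraction.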